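A cardiac researcher might reasonably suppose that heart muscle cells copy their DNA when their neighbors do, in the first week after a mouse's coronary artery is tied off. Their small response can actually peak near two weeks, and nobody knows why. A brief early label suggests that they never respond. Measuring on another process's schedule confuses postponement with absence.

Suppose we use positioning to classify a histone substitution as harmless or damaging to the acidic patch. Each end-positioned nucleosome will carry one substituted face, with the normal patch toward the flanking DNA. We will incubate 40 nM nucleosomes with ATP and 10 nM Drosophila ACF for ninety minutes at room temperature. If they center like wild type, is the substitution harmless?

The variant is being scored when the control finishes, so any later behavior goes unseen. Wild type sets the clock, as the neighboring heart cells did, and movement past the center is the overlooked response. There is one twist: the missed event here is the sign of damage, so stopping early would acquit a harmful substitution.

No classification is yet possible. A nucleosome with a defective patch in this orientation also reaches the center, and with substoichiometric ACF it takes overnight to days to move on, probably because it equilibrates slowly. Follow variant and wild type through 4, 17, 48 and 90 hours, and test both in parallel with 100 nM ACF from 15 seconds onward. Score positioning as normal only if the variant remains centered in both tests.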